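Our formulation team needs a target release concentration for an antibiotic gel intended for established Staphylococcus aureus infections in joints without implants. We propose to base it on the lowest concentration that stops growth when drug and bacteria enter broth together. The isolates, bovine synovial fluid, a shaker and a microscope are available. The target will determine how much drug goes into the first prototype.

S. aureus in shaken synovial fluid forms microscopic aggregates that become visible clumps within hours, and infected joints can harbour both. Inhibition in bovine fluid can require many times the broth concentration, particularly after delayed dosing, so a broth target risks underloading the gel.

Since the effect varies by laboratory, we will measure it with our own isolates, drug and fluid. We will track aggregate size, dose each size at matched bacterial loads, and include immediately dosed broth and fluid controls. The more demanding size will set the prototype's provisional target.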